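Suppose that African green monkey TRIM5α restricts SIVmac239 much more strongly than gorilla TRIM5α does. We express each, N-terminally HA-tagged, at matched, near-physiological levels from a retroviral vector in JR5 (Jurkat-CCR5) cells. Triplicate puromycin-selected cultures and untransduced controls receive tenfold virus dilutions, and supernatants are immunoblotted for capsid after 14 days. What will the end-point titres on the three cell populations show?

Your end point records the last dilution that starts an infection and grows enough to show on a blot, so I would first ask whether 14 days lets restricted cultures catch up. At roughly two days per cycle, you have about seven rounds. A plateau in capsid could certainly hide differences at high input. At limiting dilution, though, blocking most incoming particles leaves many wells with no founder infection, and extra time cannot rescue them. Restriction also acts in every later round. As a rough illustration, a tenfold block costs one dilution step at entry, then turns tenfold growth per round into almost none.

TRIM5α can also be saturated by incoming capsids, particularly at near-physiological expression. That requires many particles per cell, whereas the wells that set your titre receive only a few infectious units in the whole culture. Cell-to-cell spread or a minority of poorly expressing cells might allow some breakthrough, but selected populations with matched expression are unlikely to lose a strong difference that way.

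I would expect the highest titre on untransduced JR5 cells, a similar or modestly lower titre on gorilla TRIM5α cells, and a clearly lower one on African green monkey TRIM5α cells, plausibly by two or more tenfold steps, with capsid appearing only at the highest inputs, if at all. A weak gorilla effect may fall within one dilution step and go unresolved. The ranking should be faithful, although the size of the gap reflects cumulative restriction of spread and may exceed the single-cycle effect.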